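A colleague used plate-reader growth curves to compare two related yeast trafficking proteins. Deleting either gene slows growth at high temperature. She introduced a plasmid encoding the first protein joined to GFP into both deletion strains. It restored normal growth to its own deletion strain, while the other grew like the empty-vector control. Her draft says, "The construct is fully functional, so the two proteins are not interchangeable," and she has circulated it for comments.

The curves show that the fusion does enough to cover its own deletion. "Fully functional" goes further than that. Growth can reach normal with a partly impaired protein, and the capacity lost to GFP may be just what is needed to replace the paralog. This holds for deletions and growth curves as it does for knockdowns.

The essential addition is cross-complementation without GFP. Transform both strains with empty vector, each untagged gene and the fusion, keeping the backbone and promoter constant. Grow them beside wild type, compare each with wild type and its empty-vector control, and check protein abundance by western blot.

Should the untagged first protein restore the second strain, she must report substitution at that dose. Should it fail while adequately expressed and complementing its own deletion, with the second gene rescuing properly, her claim stands for this direction and growth condition.

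The tag may prove harmless, as there is too little evidence to give odds. Until she checks, the draft should say that the fusion did not cross-complement and the native protein has yet to be tried.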